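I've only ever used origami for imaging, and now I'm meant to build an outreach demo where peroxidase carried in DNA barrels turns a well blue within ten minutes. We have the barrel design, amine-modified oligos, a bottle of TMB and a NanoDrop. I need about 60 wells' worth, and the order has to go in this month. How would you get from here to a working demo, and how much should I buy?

I'd fold the barrels, hybridise an HRP-oligo conjugate to handles inside them, and wash away the free enzyme. Check first that your design has internal handles, ideally three or four of about 20 bases, complementary to your amine oligo.

Buy generously, because loaded barrels can be much slower with TMB than free conjugate. Some stay empty, and the DNA may hinder the enzyme. This varies, and some cages speed HRP up, so pilot yours. As a planning allowance, budget ten times a free conjugate dose of about 0.5 nM. That's 10 µL of 50 nM barrels per well, or 30 pmol for 60 wells. To cover losses and rehearsals, order:

- About 150 pmol of scaffold, roughly 360 µg for M13.
- Staples at the smallest scale giving 2 nmol each, including the handle strands.
- An HRP-oligo conjugation kit that accepts amine oligos, with enough for two attempts. A custom conjugate (about 2 nmol) is easier if it can arrive in time.
- A pack of 100 kDa spin filters, Sephacryl S-400 spin columns and clear plates.
- Soluble, ready-to-use ELISA TMB, unless your bottle is that kind and already contains peroxide.

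Make the conjugate following the kit instructions. Fold 10 pmol of barrels with your usual protocol and filter out the spare staples, which would compete for conjugate. Add threefold conjugate per handle and leave overnight at room temperature, since folding temperatures would damage HRP. Remove free conjugate with two S-400 passes in buffer containing about 10 mM magnesium. Avoid azide throughout, as it inhibits HRP.

On the NanoDrop, an A260 of 0.5 is roughly 5 nM barrels. Add 10 µL of serial dilutions to 100 µL of TMB, alongside free conjugate, and choose one that is clearly blue in five minutes. Size the main batch from that. Run conjugate without barrels through the same cleanup, as a pale result shows that the barrels are carrying the colour.

If conjugation gives trouble, use biotinylated internal staples and streptavidin-HRP, provided it fits the cavity. Both are cheap enough to add to this order as insurance.

Keep the barrels at 4 °C and rehearse the day before. On the day, bring the TMB to room temperature in the dark, and skip the acid stop, which turns the blue yellow.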